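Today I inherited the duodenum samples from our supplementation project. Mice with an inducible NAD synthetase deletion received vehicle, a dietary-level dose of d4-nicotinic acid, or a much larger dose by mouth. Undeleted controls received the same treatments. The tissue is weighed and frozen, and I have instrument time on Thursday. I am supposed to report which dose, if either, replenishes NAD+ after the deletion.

Which atoms would actually reach the product? The deuterium sits on the ring, and the normal route for that ring is closed. However, nicotinic acid can acquire a ribose to become its riboside, NAR. BST1 can transfer that ribose to resident nicotinamide, making nicotinamide riboside (NR), which proceeds to NAD+. An effective dose might therefore deliver no deuterium, and ranking doses by incorporation would mislead me.

Thursday's run must cover NAD+ from M+0 to M+4, with standards, plus the isotopologues of NAR, NR and nicotinamide. After natural-abundance correction, I'll express everything per tissue weight. For each dose and genotype, I'll subtract the matching vehicle mean and put confidence intervals on the total, unlabeled and labeled differences.

I'll judge replenishment by the total. If M+0 supplies the gain while labeled NAR and unlabeled NR climb, I'll report support for base exchange. An M+0 gain alone leaves the mechanism open.

I shouldn't extrapolate between doses. BST1's Km for NAR is about 2.5 mM, and the sparse animal evidence concerns large doses, so the dietary group needs its own verdict.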